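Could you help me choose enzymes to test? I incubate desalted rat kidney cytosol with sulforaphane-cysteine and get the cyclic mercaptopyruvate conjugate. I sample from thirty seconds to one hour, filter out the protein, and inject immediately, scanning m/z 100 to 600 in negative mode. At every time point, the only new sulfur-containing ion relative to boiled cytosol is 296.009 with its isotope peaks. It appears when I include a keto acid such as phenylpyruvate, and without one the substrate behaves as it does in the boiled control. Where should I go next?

Most people would start with aminotransferases, and here that is the right choice. The product can mislead when it has been through solid-phase extraction or preparative HPLC, where a 4-amino analogue retaining the cysteine nitrogen can turn into it spontaneously. Your immediate injections cover that analogue's mass, 295.025, and it is absent even at the earliest times. Your turnover also requires a keto acid. Go ahead with the usual search.

1. Choose a protein concentration and incubation time over which product formation is linear. Prepare substrate fresh, since isothiocyanate conjugates can dissociate in solution, and keep your boiled and acceptor-free controls.

2. Compare phenylpyruvate, 2-oxoglutarate and pyruvate as acceptors. Measure the corresponding amino acid, which is phenylalanine, glutamate or alanine. After subtracting a blank without conjugate, expect roughly one mole per mole of product.

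3. Preincubate the cytosol with aminooxyacetate, which inhibits pyridoxal phosphate enzymes. Loss of activity supports that cofactor's involvement, although it will not single out a protein.

4. Fractionate the cytosol by anion exchange, assay each fraction with the best acceptor and added pyridoxal phosphate, and identify the proteins in active fractions by proteomics.

5. Rank the aminotransferases whose abundance follows the activity. Glutamine transaminase K is a sensible early candidate because it accepts various cysteine conjugates.

6. Express and purify the leading candidates. Assay them beside an empty-vector preparation, using a known substrate to confirm that each enzyme is active. Determine kinetic constants for those that accept your conjugate.

7. Immunodeplete the best candidate from cytosol and measure the remaining activity against a control antibody treatment. This shows how much of the tissue's activity it accounts for.

You can draw the reaction in your preparation as transamination followed by ring closure.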